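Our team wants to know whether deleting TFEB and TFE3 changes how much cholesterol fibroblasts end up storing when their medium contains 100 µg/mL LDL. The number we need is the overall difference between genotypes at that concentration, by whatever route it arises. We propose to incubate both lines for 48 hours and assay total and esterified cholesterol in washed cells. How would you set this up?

Give both lines the same concentration, as you propose. A shared dose becomes misleading when someone wants to know what the genes do after a cargo is inside, and the knockout holds less of it. That can happen with these fibroblasts, although uptake results are inconsistent from group to group, and anyone making such a claim should check the load in their own cells.

You are asking for the overall effect at a fixed external concentration. Any change in uptake belongs in that answer, and adjusting doses to equalize the contents would erase the difference you want. Your assay will itself show whether your knockouts hold less.

Seed the lines to reach similar density, and use one LDL preparation and the same base medium throughout. Include vehicle wells for each genotype, since their starting stores may differ. After 48 hours, wash thoroughly and express total and esterified cholesterol per milligram of protein. Subtract each line's vehicle value, repeat with independent cultures, and report the difference between genotypes at 100 µg/mL.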